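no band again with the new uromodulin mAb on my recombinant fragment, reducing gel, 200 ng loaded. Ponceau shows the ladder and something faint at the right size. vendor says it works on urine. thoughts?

My best bet is that reduction is destroying the epitope. Uromodulin is very rich in disulfides, and many antibodies to it need them intact. Your faint Ponceau band is about right for 200 ng, so transfer is probably fine.

Run the fragment and urine side by side, each with and without DTT, leaving empty lanes between conditions because reductant diffuses. Use 200 ng of fragment and 10 to 15 µL of fresh, unspun urine, since uromodulin polymers can pellet. Expect the reduced urinary protein around 85 to 100 kDa. Probe a duplicate fragment lane for its tag, if it has one.

If the fragment appears only without DTT, just stay nonreducing. If urine works but the fragment never does, it probably lacks the epitope or the right folding or glycans, especially if made in E. coli. Ask the vendor for the immunogen boundaries and switch to a mammalian-expressed construct covering them. A missing tag signal would instead make me question the prep.

If urine is blank too, check that the secondary matches the species and isotype, and try the primary at 1 to 2 µg/mL overnight at 4 °C. Dot native urine and fragment on nitrocellulose as well, since "works on urine" may mean ELISA. If only the dots work, use a blot-validated polyclonal for Westerns.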